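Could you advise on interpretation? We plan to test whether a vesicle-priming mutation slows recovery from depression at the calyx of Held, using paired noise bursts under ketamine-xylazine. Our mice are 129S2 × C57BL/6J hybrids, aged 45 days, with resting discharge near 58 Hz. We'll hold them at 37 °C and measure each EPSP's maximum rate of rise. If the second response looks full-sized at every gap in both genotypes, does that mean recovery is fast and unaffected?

The usual worry is that the spike contaminates the EPSP peak, but measuring the rate of rise takes care of that. I'd look instead at what your preparation does when you leave it alone. If it is already applying your treatment to itself, your contribution will seem small however important the process is. A mutation that raises the immune signal IL-18 can look inert in mouse gut, for instance, probably because resident microbes are raising that signal in the controls too.

Your equivalent of the microbes is the resting discharge. It probably keeps the terminals partly depleted, so the first burst takes little more away. A full-sized second response would then mean only that there was almost nothing to recover from, and you could overlook a real defect.

Those hybrids are known to depress very little with sound. Move the mutation onto pure C57BL/6J, where spontaneous rates run at 20–26 Hz, and record at 30–60 days after checking hearing. Log every cell's rate, and analyse those below 20 Hz as their own group. Use 400 ms bursts at 80 dB SPL, gaps of 40–1280 ms and 4 s sweeps. Judge the mutant only once quiet wild-type cells fall to about 60% of baseline and recover with a time constant near 200 ms.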